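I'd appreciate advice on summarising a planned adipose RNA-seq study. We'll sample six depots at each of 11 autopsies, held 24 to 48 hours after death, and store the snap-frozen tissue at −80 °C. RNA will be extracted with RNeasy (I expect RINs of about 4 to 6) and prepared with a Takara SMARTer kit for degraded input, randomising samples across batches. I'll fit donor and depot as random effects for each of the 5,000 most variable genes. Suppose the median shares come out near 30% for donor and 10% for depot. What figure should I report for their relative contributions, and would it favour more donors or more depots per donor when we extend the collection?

The step that most deserves attention is the wait before autopsy, because all six of a donor's samples share it. Transcripts decay at different rates, and those changes, along with the effects of terminal illness, will enter the donor term. To erase your threefold gap, they would have to supply about two thirds of that term. Some contribution is likely, but everyone is sampled after the early acute response and within a twofold range of delay, while age, sex, adiposity and inflammation differ substantially between people. I doubt that delay alone would reverse the ranking. Refitting with the interval and RIN would show how sensitive it is, though only roughly with 11 donors.

The later handling is less concerning. Snap-freezing and storage at −80 °C add little damage. Lipid can lower RNeasy yields, the columns lose very short fragments, and SMARTer amplification adds some bias and noise at low input. However, random priming suits RINs of 4 to 6, and your randomisation keeps batch effects from lining up with donors. What remains should mostly enlarge the residual or follow the RNA quality already considered.

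I would report the two medians, 30% for donor and 10% for depot, as about a threefold difference among the 5,000 most variable genes. Make clear that this is a ratio of medians, and that the donor share includes circumstances of death and postmortem handling as well as differences in life.

For estimating population patterns, it favours more donors. Treating the remaining 60% as independent residual, the variance of a mean across your depots is proportional to (0.30 + 0.60/6)/11. Doubling the donors halves that, whereas doubling the depots per donor cuts it by only about an eighth. Keep several matched depots per person so that you can still compare sites within donors.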